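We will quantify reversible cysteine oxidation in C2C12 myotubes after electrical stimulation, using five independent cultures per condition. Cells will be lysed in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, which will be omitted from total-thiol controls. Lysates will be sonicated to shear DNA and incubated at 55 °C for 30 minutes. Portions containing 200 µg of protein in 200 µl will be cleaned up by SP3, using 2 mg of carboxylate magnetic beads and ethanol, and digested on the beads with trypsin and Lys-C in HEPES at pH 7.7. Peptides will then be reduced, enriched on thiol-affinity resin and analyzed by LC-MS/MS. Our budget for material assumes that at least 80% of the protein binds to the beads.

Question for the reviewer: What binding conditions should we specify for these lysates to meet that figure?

Recovery in SP3 depends mainly on the final ethanol fraction, because the solvent drives protein to aggregate on the beads. It is tempting to raise that fraction to secure the 80% target, but capture of intact proteins is usually near its plateau at about half ethanol by volume when protein is this concentrated. Going higher may recover a little more while making the buffer less soluble.

That matters here because each portion contains about 10 mg of MES, fifty times the mass of protein. At high ethanol fractions, some could come down with the beads, trap detergent and N-ethylmaleimide, and lower the digestion pH. Any maleimide surviving until reduction could then cap the thiols intended for enrichment. I regard this as a modest risk, but it favors removing most of the buffer at moderate ethanol strength before washing at a higher one.

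The other features of the lysate are reassuring. SP3 normally tolerates 1% SDS and 1% Triton, and sonication deals with the DNA that would otherwise gum up the beads. The tenfold mass excess of beads is ample. A pH of 6.0 is compatible with capture by aggregation, so there is no need to acidify, while making the lysate alkaline would encourage the remaining maleimide to react with lysines.

I would specify 50% ethanol by volume, with no pH adjustment. Combine the cooled 200 µl lysate with 2 mg of drained beads, add 200 µl of absolute ethanol, and mix for 10 minutes at room temperature at about 1,000 rpm. Collect the beads magnetically, remove all the supernatant, and wash three times with 1 ml of 80% ethanol.

I think these conditions are likely to meet the target, although the recipe cannot guarantee it. Since the budget depends on that figure, confirm it once with spare blocked and total-thiol lysates, comparing the unbound fraction and washes against an input dilution series on a stained gel.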